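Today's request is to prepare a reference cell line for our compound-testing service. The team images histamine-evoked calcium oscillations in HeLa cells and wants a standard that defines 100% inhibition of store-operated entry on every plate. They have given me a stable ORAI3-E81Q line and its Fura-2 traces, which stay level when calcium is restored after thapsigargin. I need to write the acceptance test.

Those traces tell me only that entry is below detection. An invisible remainder might still support oscillations, and a leaky standard would inflate every compound's score. The case for such a remainder is indirect and comes from HEK293 cells given carbachol, so I have to check HeLa cells with histamine myself.

My acceptance test must therefore use the oscillation assay. I will choose a histamine dose that makes most parental cells oscillate in 2 mM Ca2+, then image parental and E81Q cells together, each with and without 5 µM Gd3+. Gd3+-treated parental cells will define zero entry, provided they run down as they do in Ca2+-free buffer. A closing thapsigargin addition will link spiking to maximal entry in individual cells.

I will compare spike frequency and the oscillating, plateau and nonresponding fractions, since a partial block can create oscillators out of plateau cells. The line passes only if it matches zero entry and Gd3+ inhibits it no further. Otherwise, I will use the Gd3+ wells to define 100%.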